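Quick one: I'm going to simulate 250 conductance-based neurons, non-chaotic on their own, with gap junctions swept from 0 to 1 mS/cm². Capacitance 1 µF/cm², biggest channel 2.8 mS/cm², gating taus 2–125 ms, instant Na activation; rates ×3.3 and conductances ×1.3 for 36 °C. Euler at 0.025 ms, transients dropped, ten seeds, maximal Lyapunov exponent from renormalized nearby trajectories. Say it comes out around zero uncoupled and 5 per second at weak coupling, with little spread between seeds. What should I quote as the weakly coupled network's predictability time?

The thing to check before inverting that exponent is whether your neurons experience each Euler step as small, since integration error can create or distort chaos. After temperature scaling, the fastest gate relaxes in about 0.6 ms, which is 24 steps. The largest conductance is at most about 3.6 mS/cm², giving a membrane time constant near 0.27 ms, or 11 steps, even when fully open. Between spikes, the cell moves much more slowly. Instant sodium activation makes the upstroke the least accurate moment, but with conductances this modest it should still span multiple steps.

Each cell also feels its neighbours pulling on its voltage. At the top of your sweep, many junctions per cell could make that pull fast enough to strain the step, but at weak coupling it adds little to the cell's own conductance. I would expect small shifts in spike timing and in the exact boundaries of the chaotic region. To overturn your answer, those errors would have to supply much of the measured divergence, which is unlikely when the dynamics are resolved and the same integrator gives zero for uncoupled cells. A run at half the step would confirm this cheaply.

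The other concern is whether the cells are still settling when you measure them. Their slowest gate relaxes in roughly 40 ms after scaling, you discard transients, and ten seeds agree, so lingering initial conditions are an unlikely explanation. Renormalizing also keeps the separation from saturating.

Quote a predictability time of about 200 ms, defined as the Lyapunov time, 1/(5 per second), at that coupling. This is the average time for a small perturbation to grow by a factor of e, equivalent to doubling in about 140 ms. If you need a horizon for a particular tolerance, multiply 200 ms by the natural logarithm of tolerated error over initial error, which gives about 1.4 s for thousandfold growth.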